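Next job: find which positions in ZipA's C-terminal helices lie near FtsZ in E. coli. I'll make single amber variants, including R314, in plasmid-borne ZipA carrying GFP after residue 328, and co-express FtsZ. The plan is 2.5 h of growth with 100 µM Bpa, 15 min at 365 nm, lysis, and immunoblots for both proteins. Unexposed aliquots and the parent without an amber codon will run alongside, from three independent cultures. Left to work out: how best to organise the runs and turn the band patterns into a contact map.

Excited Bpa inserts into C–H bonds within a few ångströms, so cross-links report very close neighbours. Could the nearby GFP create such contacts? It would have to grip FtsZ or refold ZipA's binding domain. GFP has no expected affinity for FtsZ, and it follows the last native residue of an independently folded domain that already binds FtsZ. Invented contacts are therefore unlikely, and the fusion is suitable.

Run the whole panel from each independent culture set together, with the Bpa synthetase and tRNA present throughout. Match cell density, sample depth, cooling and lamp distance. Load exposed and unexposed aliquots side by side, with the parent on every gel.

Score a cross-link when a UV-dependent band appears roughly 40 kDa above full-length ZipA–GFP, reacts with both antibodies and is absent from the parent. Divide its ZipA signal by the sum of cross-linked and free full-length fusion, excluding amber truncation products.

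Map positions positive in all three cultures onto the structure as near FtsZ. Mark well-expressed negatives as having no detected cross-link, and leave poorly expressed variants unscored.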